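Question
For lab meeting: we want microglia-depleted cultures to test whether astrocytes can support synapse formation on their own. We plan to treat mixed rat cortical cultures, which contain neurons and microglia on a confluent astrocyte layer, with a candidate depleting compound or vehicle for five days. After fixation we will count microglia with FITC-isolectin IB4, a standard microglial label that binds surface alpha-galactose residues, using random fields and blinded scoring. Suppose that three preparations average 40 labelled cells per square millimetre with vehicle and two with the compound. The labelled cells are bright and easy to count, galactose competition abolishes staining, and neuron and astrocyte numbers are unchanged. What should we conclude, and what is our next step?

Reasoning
Going from 40 to two is a 95% drop, so let's ask how we could get that with the microglia still in the dish. Biased counting seems unlikely with random fields and blinding. General toxicity or a peeling monolayer doesn't fit the unchanged neuron and astrocyte numbers. Nonspecific staining is answered by the galactose competition, although that only tells us that the lectin binds sugar. It says nothing about cells that fail to stain.

So could the compound remove the label and leave the cell? IB4 binding depends on surface glycosylation, which experiments suggest can vary with microglial state, though the evidence is limited. The brightness of the remaining cells argues against uniform dimming, but two bright cells could easily sit among 38 that have become negative. I can't drop that one.

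Then there's the confluent astrocyte layer. From the few experimental observations available on mixed cultures, microglia live underneath it as well as on top, and you haven't mentioned permeabilization. A large lectin may reach the buried cells poorly. If the compound drove microglia under the sheet, or removed only the exposed ones, we would see just these counts, with bright survivors, clean competition and healthy neighbours. Three preparations would simply reproduce the effect three times.

Does the distinction matter for our question? It does, because hidden microglia could still secrete factors that influence synapse formation, and we would give the astrocytes the credit. Nothing in the design separates a missing cell from an unlabelled one.

I think real depletion is quite plausible, but all we can confidently conclude is that accessible IB4-positive cells fell by about 95%. Before any synapse experiments, let's permeabilize vehicle and treated coverslips and stain for Iba1 together with the nuclear myeloid marker PU.1, neither of which depends on that sugar. We should count them in confocal stacks running all the way down to the glass. If those counts collapse too, we can call the cultures depleted and proceed. If positive cells persist, this treatment can't tell us what astrocytes do on their own.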